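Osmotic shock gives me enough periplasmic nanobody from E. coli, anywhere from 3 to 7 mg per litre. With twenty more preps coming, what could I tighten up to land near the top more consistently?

That's a healthy yield, and if these are different nanobodies, much of the spread may be down to sequence. For repeats of one construct, I'd standardise induction and pellet handling first.

- Start from a fresh colony and induce at the same OD600 each time, around 0.7 to 0.8. Keep your IPTG concentration, temperature and harvest time fixed, with baffled flasks no more than a fifth full.
- Scale the buffers to pellet weight. About 3 to 4 mL of cold Tris, EDTA and sucrose buffer per gram is a reasonable start. Resuspend completely, since clumps escape the shock, and mix for an hour on ice.
- Add two volumes of ice-cold water or quarter-strength buffer quickly, then mix for 45 minutes. The sudden dilution drives release.
- If you use nickel resin, add MgCl2 to about 5 mM to the cleared extract so the EDTA doesn't strip it.
- Make one batch of buffers and reserve one lot of medium for the series.

For the first few preps, record yield per gram of pellet. If that stays steady, the variation comes from growth. If it moves, shock the pellet again and run that extract on a gel beside the column flow-through. A strong nanobody band in the first makes a second shock worthwhile, while one in the flow-through calls for more resin.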